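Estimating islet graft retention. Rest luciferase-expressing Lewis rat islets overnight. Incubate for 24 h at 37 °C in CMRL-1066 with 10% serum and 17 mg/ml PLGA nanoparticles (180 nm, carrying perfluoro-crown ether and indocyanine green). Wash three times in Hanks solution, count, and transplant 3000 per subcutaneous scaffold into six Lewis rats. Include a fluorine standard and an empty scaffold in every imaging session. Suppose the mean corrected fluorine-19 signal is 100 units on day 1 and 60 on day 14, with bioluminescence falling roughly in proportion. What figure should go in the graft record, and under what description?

Fluorine-19 signal is proportional to the amount of perfluoro-crown ether present, tissue contributes essentially no background, and the standard makes sessions comparable. The day 14 to day 1 ratio therefore measures how much label remains in the scaffold. Bioluminescence requires living graft cells with ATP, so its parallel fall supports reading the loss of label as loss of islets.

Could a day in concentrated nanoparticles have harmed the islets? To distort this estimate, it would have to leave much of the measured label in cells that died during follow-up, in which case light output would fall well ahead of fluorine. Here they fall together. PLGA and the inert perfluorocarbon are also generally well tolerated, and any islets lost during loading are gone before counting and the baseline scan. A change in insulin secretion would not enter a calculation of how much graft remains.

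Record approximately 60% graft retention at day 14 relative to day 1, estimated by fluorine-19 MRI and corroborated by bioluminescence (mean of six rats).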